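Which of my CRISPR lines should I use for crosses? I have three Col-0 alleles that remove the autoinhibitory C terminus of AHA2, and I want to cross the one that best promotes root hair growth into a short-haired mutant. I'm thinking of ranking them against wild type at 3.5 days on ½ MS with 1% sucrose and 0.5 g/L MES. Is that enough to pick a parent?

No, because that ranking could make you reject a good allele. Activated AHA2 truncations acidify weakly buffered plates, leaving their hairs shorter than wild type, whereas on 10 mM MES their hairs exceed it.

Rank all three against Col-0 on both media, at pH 5.7 with potassium matched. Score finished hairs on equally old seedlings, and test the genotype-by-buffer interaction using seedling means. Hold off crossing until you have both rankings, then choose an allele that lengthens hairs on strong buffer and score its progeny on both media too.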